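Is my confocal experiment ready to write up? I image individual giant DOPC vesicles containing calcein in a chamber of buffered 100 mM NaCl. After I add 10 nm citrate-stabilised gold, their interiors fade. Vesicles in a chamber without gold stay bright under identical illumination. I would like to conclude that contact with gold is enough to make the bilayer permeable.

Best answer: Repeat the imaging with sucrose replacing NaCl, keeping osmolarity, dilute buffer, pH, vesicle batch and gold-to-lipid ratio unchanged. Compare fading against a gold-free chamber in each medium.

Your present control would stay bright even if leakage required gold and salt together. In low salt, citrate-stabilised gold can attach to and bend phosphocholine membranes while releasing almost nothing. The evidence comes from smaller vesicles, so check yours directly. If gold empties them only in saline, report salt-dependent permeability. If it also empties them in sucrose, added salt is not required.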